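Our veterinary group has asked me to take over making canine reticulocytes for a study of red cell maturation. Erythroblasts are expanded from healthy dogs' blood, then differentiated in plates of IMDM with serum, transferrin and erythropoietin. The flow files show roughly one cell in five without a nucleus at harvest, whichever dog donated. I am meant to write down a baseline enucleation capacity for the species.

I cannot assign this number to the species when every culture used IMDM. Its salts and nutrients differ from blood, and adding plasma does not compensate. Human erythroblasts can enucleate about twice as well by day 8 in human plasma-like medium (HPLM), though the evidence is narrow and may not extend to dogs. I will divide cells from three dogs between both bases, holding supplements, density and feeding constant, and compare viable count × enucleated fraction ÷ cells seeded. Meanwhile, I will label our baseline with its medium and harvest day.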